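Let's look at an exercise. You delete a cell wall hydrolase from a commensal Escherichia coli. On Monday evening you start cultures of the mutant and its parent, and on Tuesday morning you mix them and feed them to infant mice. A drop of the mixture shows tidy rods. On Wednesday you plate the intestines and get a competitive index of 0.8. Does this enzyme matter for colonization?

You don't know yet, because you dosed only stationary cells. Some wall mutants look normal at rest and become deformed while growing. Won't they grow in the mouse and give themselves away? Perhaps, but they may meet bile in their starting state and divide only after reaching shelter. A defect of tens of fold can then look negligible. The evidence for this masking is narrow, and early killing remains a proposed explanation, so test your own strain.

First, image mutant and parent in both phases, in your inoculum medium. Then comes the essential step. Give one group of mice both strains in stationary phase, and another both in exponential phase, timing harvests from each strain's growth curve. Match doses by plating, since odd shapes distort optical density.

For each animal, divide the mutant-to-parent ratio recovered by the ratio plated from its own inoculum. Compare the logs between groups. If they differ, the defect depends on inoculum phase. If both indices are near one, the enzyme contributes little in this model at one day.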